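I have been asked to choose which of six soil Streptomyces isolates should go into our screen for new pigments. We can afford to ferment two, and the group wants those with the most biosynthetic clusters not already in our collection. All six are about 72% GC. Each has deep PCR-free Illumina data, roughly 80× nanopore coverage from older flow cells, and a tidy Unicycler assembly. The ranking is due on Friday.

Before ranking anything, I need to assemble each isolate's long reads alone with Canu. Unicycler starts from the Illumina graph, so at this GC it can omit whole clusters despite deep coverage. A tenth of a genome could be missing, enough to reorder my shortlist.

I'll subsample to check that assembly size has plateaued, then polish with the short reads in Pilon, since leftover indels both hide clusters and create false ones.

Next I'll calculate (long-read length − hybrid length) / hybrid length and align each pair, discounting contaminants and duplicated contig ends. Labs have had mixed results, and evidence above 70% GC is thin, so this will tell me whether our isolates are affected.

I'll annotate both versions, match clusters by nucleotide alignment, flag those at contig ends and count split ones once. For disputed clusters, I'll map raw long reads to the assembly carrying them and look for coverage throughout.

Novelty also depends on what our collection lacks. Where older strains have only hybrids, I'll write "not detected in this assembly" and mark the ranking provisional.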